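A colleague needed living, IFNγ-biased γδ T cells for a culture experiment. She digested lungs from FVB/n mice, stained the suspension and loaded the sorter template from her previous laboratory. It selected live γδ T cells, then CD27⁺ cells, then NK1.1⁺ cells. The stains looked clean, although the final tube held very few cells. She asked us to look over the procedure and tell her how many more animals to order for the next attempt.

Remove the NK1.1 requirement and take the whole CD27⁺ population before ordering more mice. The template suits C57BL/6J, where NK1.1 is higher on CD27⁺ IFNγ-biased cells. In FVB/n the association is reversed, and NK1.1 is higher on CD27⁻ IL-17-biased cells, especially lung Vγ6⁺ cells. Her last gate therefore throws away scarce CD27⁺ cells and may concentrate any Vγ6⁺ cells that slipped through. Clean staining cannot tell her which subset carries the antigen.

She should select live CD45⁺ CD3⁺ TCRδ⁺ singlets, define CD27 positivity with a fluorescence-minus-one tube, and save the CD27⁻ cells for comparison. Some pooling may still be necessary, since a lung gives around 5,000 sorted γδ T cells and only a minority carry CD27.

Whether NK1.1 makes any difference to IFNγ secretion among FVB/n CD27⁺ cells is unsettled. To find out, she can stimulate both fractions for three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. The gate should return only if the added purity is worth the loss.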